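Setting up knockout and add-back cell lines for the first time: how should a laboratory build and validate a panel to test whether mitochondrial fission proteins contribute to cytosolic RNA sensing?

I'd start with CRISPR knockouts of Drp1 and Mff in one line that senses RNA well, such as A549 or MEFs, alongside non-targeting and MAVS knockout controls. Add Fis1, MiD49 and MiD51 later if needed. Use two independent guides per gene, delivered as Cas9 ribonucleoproteins. Efficiently edited pools avoid clonal variation in interferon responses, but if editing is incomplete, keep three clones each. Confirm loss by sequencing and blotting, and look for elongated mitochondria with TOM20.

Add back guide-resistant cDNAs by lentivirus at an MOI around 0.3, with matched empty-vector controls. Aim for endogenous levels and restored morphology, switching to an inducible promoter if expression is excessive. Leave the C-terminal anchors of Mff and Fis1 untagged. GTPase-defective Drp1 K38A tests whether rescue requires activity. Test for mycoplasma and freeze everything early.

In MEFs, stable wild-type Mff can become excessively phosphorylated at its AMPK site (S146, depending on isoform), which favours fission but suppresses interferon induction. Low-copy lentivirus may behave differently, so compare the ratio of phosphorylated to total Mff with parentals, even if morphology is restored. If it's high, use transient wild-type Mff or stable non-phosphorylatable S146A.

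Stimulate with transfected poly(I:C) or 5′-triphosphate RNA at about 0.1 to 1 µg/ml. Measure IFN-β mRNA at six hours, phospho-IRF3 at around three, and secreted protein at eight hours and overnight, in three independent experiments. Sendai virus checks that differences aren't due to transfection, while IFN-β treatment tests downstream signalling.

Trust a phenotype that appears with both guides and reverses on add-back. Before crediting mitochondrial fission, check viability, membrane potential and MAVS levels, and remember that Drp1 and Mff also divide peroxisomes. Allow three to four months.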